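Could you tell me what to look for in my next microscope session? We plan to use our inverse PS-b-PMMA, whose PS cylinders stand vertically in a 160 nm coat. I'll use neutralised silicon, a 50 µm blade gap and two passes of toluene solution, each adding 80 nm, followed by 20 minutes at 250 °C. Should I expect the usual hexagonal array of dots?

Your expectation comes from a film made in one piece, whereas this one will be assembled from two. Even identical materials can retain the influence of a join if ordering on either side is quicker than transport across it. Once ordered regions exist, they slow that transport further, so an early arrangement can last through prolonged heating.

Blade coating can leave the lower coat largely intact despite the shared solvent, and your additive thicknesses point that way. Each coat probably microphase-separates before the two become one. That argument can't tell you which orientation wins, but for PS cylinders under your conditions, two coats give horizontal cylinders. Expect stripes from above. You could easily blame the surface treatment and discard perfectly good wafers.

Treat the number of coats as part of the recipe, since equal thickness doesn't ensure equal orientation. If you need vertical PS cylinders, adjust concentration and blade speed to deposit all 160 nm at once. If you must use two passes, examine a lone 80 nm coat, then quench double coats and single 160 nm coats after about 5, 60, 300 and 1200 seconds. Infiltrate the PMMA with metal oxide, remove the polymer and image cross-sections, which should show when the two routes diverge and how the layers join.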